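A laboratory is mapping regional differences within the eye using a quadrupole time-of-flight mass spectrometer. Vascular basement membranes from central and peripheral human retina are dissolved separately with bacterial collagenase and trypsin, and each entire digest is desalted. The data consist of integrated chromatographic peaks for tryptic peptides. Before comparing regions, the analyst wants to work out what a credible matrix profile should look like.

Start by treating collagen IV as an expected leading component in both regions. Counting only its lost helical peptides would predict little signal. However, collagenase spares NC1 domains, whole-digest processing retains them, and trypsin converts them into searchable peptides. This probably explains its prominence, and it all happens before the instrument is involved. Divide combined collagen IV area by total matrix area, anticipating about an eighth to a fifth. Trimer composition suggests α1 at twice α2. These guides are provisional, so verify them through repeat preparations, checking dissolution and NC1 peaks whenever signal is weak.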